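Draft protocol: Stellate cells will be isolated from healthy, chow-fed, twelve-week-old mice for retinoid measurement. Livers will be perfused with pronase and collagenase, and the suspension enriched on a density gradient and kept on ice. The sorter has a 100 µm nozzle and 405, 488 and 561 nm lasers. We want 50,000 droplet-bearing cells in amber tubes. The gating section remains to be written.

Comments: Any sort that recognises a delicate structure by its optical signal raises the question of whether damaged cells could mimic that signal. They apparently do among the green, hypertrophied stellate cells of fatty, fibrotic liver. There, the top of the side-scatter range is mostly opaque cells, so one collects a capped medium band on a linear axis and expects roughly half to be intact.

That rule concerns a population produced by disease. Healthy, chow-fed mice supply quiescent cells, whose droplets fluoresce only blue, and the standard retinoid sort is the right method for them. Complete the draft as follows.

1. Exclude debris on forward and side scatter, and remove doublets.
2. Excite at 405 nm and gate the distinct blue-fluorescent population.
3. Collect 50,000 cells into the amber tubes, and proceed to extraction.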